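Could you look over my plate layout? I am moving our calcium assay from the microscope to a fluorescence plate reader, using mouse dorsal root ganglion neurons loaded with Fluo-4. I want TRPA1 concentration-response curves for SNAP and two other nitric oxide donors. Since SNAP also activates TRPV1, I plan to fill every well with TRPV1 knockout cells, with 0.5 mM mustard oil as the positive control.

Add wildtype wells given the TRPV1 blocker BCTC (1 µM, three minutes beforehand), and pilot every donor in both preparations. Blockade keeps most TRPA1-mediated SNAP responses, whereas deletion can flatten them even when mustard oil passes. Compare amplitudes, and image sister wells to count responders. If only the knockouts fail, try sensitizing them for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Recovery suggests that TRPV1 was supporting TRPA1. Let your pilot decide, since this dependence is sparsely documented, labs disagree, and lidocaine and hemin still activate many knockout neurons.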